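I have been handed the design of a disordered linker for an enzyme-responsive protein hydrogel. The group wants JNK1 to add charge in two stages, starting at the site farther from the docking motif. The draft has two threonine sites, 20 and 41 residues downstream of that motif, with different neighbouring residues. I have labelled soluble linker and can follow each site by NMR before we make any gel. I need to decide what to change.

My instinct is to bring the far site closer, but spacing barely affects JNK1 over this stretch. Acceptor and flanks matter more. I will make residue 41 the faster serine, leave threonine at 20, and match their flanks, keeping a proline after each. Both stay downstream, because upstream sites are strongly suppressed. Then I will fit p(t) = 1 − exp(−kt) and compare the rates. Reports from other groups are mixed and my linker could behave differently, so I must check that exchanging the acceptors flips the order.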